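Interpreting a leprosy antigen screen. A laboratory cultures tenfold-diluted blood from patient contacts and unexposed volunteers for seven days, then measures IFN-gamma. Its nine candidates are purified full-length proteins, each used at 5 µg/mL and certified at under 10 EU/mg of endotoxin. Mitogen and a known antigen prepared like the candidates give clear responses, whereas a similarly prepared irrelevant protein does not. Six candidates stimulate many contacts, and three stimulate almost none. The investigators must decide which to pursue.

Subtract each donor's medium-only value and rank the candidates as measured, using the unexposed volunteers to set positivity thresholds. Those recognized often by contacts and seldom by unexposed people should advance. The three weak candidates can reasonably receive lower priority.

A negative result from week-long whole blood culture deserves special suspicion when the stimulus was a pool of short peptides. Such pools can succeed overnight yet fail over seven days, probably because proteases in blood cut the stimulation short. Here every candidate was supplied as an intact protein, which is the appropriate format, and the known antigen confirms that this format works in the assay. No replacement reagents or repeat screen are needed.

Endotoxin exposure is also acceptable. Multiplying 10 EU/mg by 5 µg/mL and dividing by 1,000 gives an upper limit of 0.05 EU/mL, below the precautionary target of about 0.1.

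The peptide effect itself rests on early evidence and is not observed everywhere. A laboratory considering peptides for a later screen should first test a familiar antigen in both forms, overnight and for a week.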